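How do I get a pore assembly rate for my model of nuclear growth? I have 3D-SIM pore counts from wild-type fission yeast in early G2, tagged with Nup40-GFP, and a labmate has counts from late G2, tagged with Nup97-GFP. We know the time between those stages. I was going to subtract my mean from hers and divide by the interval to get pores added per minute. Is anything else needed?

Best answer: You need both stages measured with one tag. Nucleoporin markers give systematically different counts, even at matching brightness or within a subcomplex, and your subtraction would treat that offset as assembly.

Image early and late cells from one strain together. In each independent experiment, calculate (late mean / early mean − 1) / interval. This fractional rate should transfer between markers better than pores per minute, which you can check by measuring both stages in her strain too. An absolute rate remains specific to its marker, even after correction for merged spots.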